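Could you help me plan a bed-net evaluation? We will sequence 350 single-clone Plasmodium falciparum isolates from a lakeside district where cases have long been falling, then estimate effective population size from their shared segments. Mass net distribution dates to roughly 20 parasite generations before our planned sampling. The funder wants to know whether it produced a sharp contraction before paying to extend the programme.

A dip at that date can't establish that the nets worked, because IBDNe often draws one there from smooth histories. In simulated declines, segments from ancestors under 1.5 generations back cause part of it, and removing them greatly reduces it. Your field segments lack known ages, and a 4 cM minimum would keep these long segments.

Labs' results differ, so simulate a smooth decline matching your survey and compare curves with and without them. Give the funder the overall trend, and claim a sharp contraction only with independent evidence.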